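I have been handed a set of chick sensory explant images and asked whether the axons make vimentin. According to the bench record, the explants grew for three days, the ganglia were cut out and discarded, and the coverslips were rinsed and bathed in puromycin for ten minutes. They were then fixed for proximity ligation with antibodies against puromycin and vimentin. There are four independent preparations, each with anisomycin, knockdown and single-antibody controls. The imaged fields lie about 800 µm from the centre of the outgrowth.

The ganglia were discarded before the puromycin went in. That order decides how I can read these images.

With cell bodies attached, I would distrust bath labelling. They make far more protein than axons, and fast transport could carry a little of it hundreds of micrometres within minutes. I would then need to confine puromycin to the axons, confirm that the cell bodies stayed unlabelled, and label only cell bodies in sister cultures to measure crossover.

Here no neuronal cell body was present to make or export a labelled chain. Anything delivered before the cut was finished before the label arrived, so it carries no puromycin. The usual analysis is right.

I will mask on tubulin, leave out any stray non-neuronal cells, and count puncta per axonal area at matched positions. Then I will compare with anisomycin, treating each preparation as one replicate. If the signal exceeds that background and the specificity controls hold, I will report that these axons synthesise vimentin, without claiming that each dot marks a ribosome.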